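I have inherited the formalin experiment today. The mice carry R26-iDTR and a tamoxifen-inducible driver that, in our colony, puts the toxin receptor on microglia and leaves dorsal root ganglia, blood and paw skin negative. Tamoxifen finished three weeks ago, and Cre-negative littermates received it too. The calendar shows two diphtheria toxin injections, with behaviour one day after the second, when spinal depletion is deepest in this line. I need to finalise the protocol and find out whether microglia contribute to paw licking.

A licking score comes from signals that start in the paw, pass along sensory neurons housed in the ganglia, and are processed in the cord and brain. Immune cells can influence each stage, so what a lower score means depends on which cells the toxin can kill.

With CX3CR1-CreER, I would distrust this calendar. That driver leaves ganglion macrophages sensitive to toxin even three weeks after tamoxifen, and their loss could pass for a microglial effect. I would then test on day 3, once their numbers had recovered.

Our ganglia do not express the receptor, however, so I have no macrophage recovery to wait for. A delay would only give microglia time to return. I will keep day 1 and proceed as follows.

1. I will confirm genotypes, balance the groups for sex and age, and have a colleague code the cages.
2. I will give both genotypes the two scheduled toxin injections, so that any general effect of the toxin appears in the controls as well.
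3. On the morning after the last injection, I will check rotarod performance and uninflamed mechanical and thermal thresholds. A sick or clumsy mouse might lick less for reasons unrelated to pain.
4. After habituation, I will inject formalin into one hind paw and film for an hour. I will score licking in five-minute bins, with the boundaries of both phases fixed beforehand.
5. I will collect tissue straight afterwards and divide the dorsal horn density of Iba1-positive cells by the control value to confirm depletion.
6. I will compare genotypes within each phase, with the mouse as the unit, and report the differences with confidence intervals.

If depletion is good, baselines match and licking falls, I can conclude that microglia contribute. I will not specify spinal microglia, because systemic toxin reaches those in the brain too.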